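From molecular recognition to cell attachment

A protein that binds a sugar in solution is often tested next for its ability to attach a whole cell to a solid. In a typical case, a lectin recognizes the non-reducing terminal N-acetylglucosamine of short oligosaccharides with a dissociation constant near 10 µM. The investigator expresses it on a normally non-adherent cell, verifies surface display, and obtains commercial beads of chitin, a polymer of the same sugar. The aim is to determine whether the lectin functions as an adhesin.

Although chitin is rich in this sugar, only one residue per chain fits such a lectin, and it may be inaccessible. Avidity requires several reachable ends beneath one cell, so untreated beads can give a false negative.

First digest the beads partially with a chitinase preparation that cuts within chains, keeping the particles intact, and wash out the soluble products. Then compare displaying and control cells on both digested and untreated beads. Specific attachment appearing only after digestion points to a shortage of ends. Because this explanation rests on narrow, indirect evidence, always retain the untreated comparison.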